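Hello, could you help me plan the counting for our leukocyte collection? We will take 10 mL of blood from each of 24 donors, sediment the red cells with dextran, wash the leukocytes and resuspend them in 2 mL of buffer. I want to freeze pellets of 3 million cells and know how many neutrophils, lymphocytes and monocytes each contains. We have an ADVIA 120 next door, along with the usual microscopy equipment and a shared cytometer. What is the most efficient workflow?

Most people would load the washed suspension on the ADVIA and copy down the whole report. The total is usable, but the differential is not. Even a gentle dextran preparation makes neutrophils release myeloperoxidase, which this analyser uses to identify them. The paler ones land among the monocytes, sometimes without a flag. If a sample were 60% neutrophils and 6% monocytes, misplacing one neutrophil in ten would double the monocyte figure.

I would work as follows.

1. Analyse each donor's whole blood before adding dextran, and save that count and differential as the donor's values.
2. Isolate gently, keeping the timing constant and the spins few.
3. Read the suspension's total from the baso channel, which relies on nuclear features and remains valid.
4. Divide the cells wanted by that concentration. At 12 million cells/mL, a pellet of 3 million needs 0.25 mL.
5. Before freezing, take some suspension for flow cytometry with lineage markers. This is your source for the composition. A stained cytospin also works, but counting 400 cells pins down a 6% population only to about ±2.3 percentage points.
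6. Multiply each fraction by 3 million, and record the method. A monocyte fraction of 5%, for instance, would mean 150,000 monocytes.

To save cytometer time, compare the whole-blood fractions with the flow results for your first donors. Use them alone thereafter only if they agree closely enough for your purpose, because that shortcut assumes dextran recovers all cell types equally.

The evidence for the shift comes from one laboratory and supplies no error rate, so do not try a correction factor. You can look for it in your own paired plots. After isolation, a neutrophil cloud that has moved left in the peroxidase plot, with an unchanged baso pattern, indicates degranulation.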